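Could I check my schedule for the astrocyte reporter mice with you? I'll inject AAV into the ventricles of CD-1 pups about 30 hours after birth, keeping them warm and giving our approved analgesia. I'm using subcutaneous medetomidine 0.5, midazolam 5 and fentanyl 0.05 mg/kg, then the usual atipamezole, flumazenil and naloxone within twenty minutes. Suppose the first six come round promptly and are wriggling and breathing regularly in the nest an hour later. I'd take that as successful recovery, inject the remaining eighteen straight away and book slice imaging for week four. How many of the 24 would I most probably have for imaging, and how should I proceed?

Warmth and analgesia address two ordinary causes of loss, CD-1 dams are generally good mothers, and a small ventricular injection is usually well tolerated. Those facts alone would suggest that most pups reach week four.

The anaesthetic is less reassuring. These are familiar adult mouse doses, but a pup aged 30 hours has immature hepatic metabolism, renal clearance and respiratory control. Reversal blocks receptors without removing the sedatives. Naloxone and flumazenil are short acting, and although their clearance may also be slower in neonates, there is no assurance that they will outlast fentanyl and midazolam.

A pup wriggling at one hour is therefore being assessed while the antagonists may still be protecting it. Later sedation could depress breathing or simply prevent suckling, leading to chilling, rejection and death overnight. An adult can tolerate several drowsy hours without food far better than a newborn can. Six prompt recoveries would look the same whether or not this was going to happen, and injecting the other eighteen would expose every animal before the answer was available.

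Delayed loss is consequently a serious risk. The number cannot be calculated from these facts, but the working expectation should be fewer than twelve for imaging, possibly none. Confidence in that figure is low, while confidence that the one-hour check is inadequate is high.

Hold the eighteen and the imaging booking. Agree a neonatal method with the veterinarian, preferably brief isoflurane, ideally before any pups are injected. Then follow a small first group closely for 24 to 48 hours, including any already given the mixture, and require milk spots, weight gain and survival before continuing. Use a later litter if necessary to keep the injection age constant.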